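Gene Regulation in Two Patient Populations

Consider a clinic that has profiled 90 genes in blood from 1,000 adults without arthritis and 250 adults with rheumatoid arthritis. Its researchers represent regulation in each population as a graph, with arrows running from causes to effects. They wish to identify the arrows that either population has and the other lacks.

Such data arise by sampling individuals from two networks, and the better-sampled network reveals weaker edges. Single graphs thus differ even where biology agrees.

Instead, count the fraction f of resampled graphs containing each edge. Score control-only edges as f(controls) − f(patients), bootstrapping both at full size, because shrinking the controls usually forfeits more true differences than the reduced bias justifies. Score patient-only edges as f(patients) − f(reduced controls), repeatedly selecting 250 controls without replacement. Here the patient bootstraps lose no power, and AUROC tends to equal or exceed that of full-size resampling.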